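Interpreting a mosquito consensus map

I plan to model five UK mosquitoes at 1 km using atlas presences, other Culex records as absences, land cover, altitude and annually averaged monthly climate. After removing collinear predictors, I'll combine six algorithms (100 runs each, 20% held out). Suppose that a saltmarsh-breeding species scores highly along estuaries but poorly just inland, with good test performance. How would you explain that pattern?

I would start by comparing how quickly the predictors change. Saltmarsh can fall from much of a 1 km cell to nothing in the next, and brackish breeding pools disappear with it. Temperature changes far more slowly, at roughly 0.6 °C per 100 m of altitude and perhaps 1–2 °C in winter over tens of kilometres inland.

Could annual averaging hide a winter limit? It could blur broad range boundaries, but to explain this edge, winter cold would have to become prohibitive within a kilometre or two. Across low ground I would expect only a few tenths of a degree, against a complete loss of larval habitat, so I can dismiss that here.

I also wonder about the proxy absences. Mostly freshwater Culex records will sharpen the contrast and flatter test scores, but they also show that people collected inland. Recording bias is unlikely to have invented a pattern so consistent with the species' biology.

I would read the map as showing dependence on low-lying, brackish estuarine habitat, captured mainly by land cover and altitude. The scores indicate relative habitat suitability, and adults may still fly several kilometres inland and bite in low-scoring cells.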